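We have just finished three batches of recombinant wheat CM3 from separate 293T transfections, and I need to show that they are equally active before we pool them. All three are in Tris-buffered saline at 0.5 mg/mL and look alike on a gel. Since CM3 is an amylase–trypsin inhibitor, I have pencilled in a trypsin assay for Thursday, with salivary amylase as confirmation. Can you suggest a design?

Testing the two enzymes in the name is the natural choice, but it could score all three batches as dead. Both activities can be missing from fresh human-cell CM3, as they can from 0.19, CM1 and CM3 expressed in Pichia. Their absence would not prove misfolding.

Use α-glucosidase, which 293T-derived CM3 can inhibit. Support for this is narrow, so make Thursday a pilot.

Dialyse the batches into 100 mM phosphate, pH 6.8, because Tris itself inhibits glucosidases, and recheck their concentrations. Incubate 50 µL of each serial dilution with 50 µL of yeast α-glucosidase at about 0.1 U/mL for 10–15 minutes at 37 °C. Start the reaction with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and record absorbance at 405 nm for 20 minutes. After subtracting no-enzyme slopes, take inhibition as 1 − (sample rate / buffer rate).

You need dose dependence, inhibition by acarbose and none by a mock purification. Then choose one batch as the reference and express the others as 100 × IC50(reference) / IC50(batch). If no batch inhibits, try another α-glucosidase source.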